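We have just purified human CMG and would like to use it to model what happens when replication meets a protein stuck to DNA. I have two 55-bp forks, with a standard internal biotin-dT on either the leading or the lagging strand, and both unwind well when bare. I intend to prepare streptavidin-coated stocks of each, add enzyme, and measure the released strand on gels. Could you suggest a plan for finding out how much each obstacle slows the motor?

The amount of released strand depends on both how much helicase loads and how well it travels. On your coated stocks, impaired loading could cost about half the signal even if the motor passes freely. Crowding is the likely explanation, but it is inferred from mixing order, so test both orders with your enzyme.

1. Replace streptavidin with traptavidin, which releases biotin about ten times more slowly. Streptavidin escapes from standard biotin-dT in duplexes, although it holds on single strands. Challenge each protein-bound fork with free biotin, without CMG, for the assay's duration and at its temperature. If much is lost, try a PEG4 spacer.
2. Label the biotinylated strand, and use a gel shift to find saturating traptavidin conditions. Try 5–10 minutes initially.
3. Load CMG while the DNA is still bare. This matters most. Start with 5 nM fork, 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C.
4. Bind excess traptavidin, then supply 2.5 mM ATP together with excess free biotin for 10 minutes at 30°C.
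5. Stop with buffer containing 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor. Run unheated samples on a native gel.

Include parallel reactions with traptavidin added first and with none. If only early addition lowers the yield, attribute the loss to loading. Also check that omitting free biotin leaves the shifted fraction unchanged, which shows that binding preceded unwinding. Bypass should release the labeled strand with its protein attached, while the leading-strand obstacle should inhibit strongly.

Since you want to measure slowing, follow up with single-turnover time courses, adding single-stranded competitor with the ATP. If you see a delay, compare duplex melting with and without the protein before calling it steric, because a stabilized duplex can also hold CMG up.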